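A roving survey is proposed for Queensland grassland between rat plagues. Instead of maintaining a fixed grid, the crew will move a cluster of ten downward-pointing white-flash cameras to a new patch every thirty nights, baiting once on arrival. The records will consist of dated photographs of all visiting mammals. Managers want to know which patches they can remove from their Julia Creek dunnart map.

First measure p, independent dunnart detections per working device-night, by alternating cameras and box traps on occupied ground with equally fresh bait. Labs disagree in their results, so use your own, and also measure cameras on the planned baiting schedule.

One device-night misses with probability 1 − p. Assuming constant, independent chances, 300 all miss with probability (1 − p)^300. Other mammals appear nowhere in that expression.

Camera p can be roughly a tenth of trap p, turning a 95% detection chance into about 25%. Keep blank patches mapped whenever a miss remains plausible, and send traps.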